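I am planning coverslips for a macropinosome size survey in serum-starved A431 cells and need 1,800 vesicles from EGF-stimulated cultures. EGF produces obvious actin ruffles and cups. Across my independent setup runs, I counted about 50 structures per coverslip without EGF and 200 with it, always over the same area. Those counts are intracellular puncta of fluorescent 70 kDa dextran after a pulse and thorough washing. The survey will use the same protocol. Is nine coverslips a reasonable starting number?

Yes, nine is the right starting number. An apparent boost in macropinocytosis can mislead when it comes from counting actin cups and is then used to predict vesicles. Cups can linger or abort, so their abundance may rise without extra engulfment. Gadolinium in intact Hydra, for instance, enriches cups without detectably increasing dextran-filled vesicles. In that situation, you would budget from the control vesicle yield until a cargo assay showed a gain.

Your counts already come from dextran retained inside washed cells. They measure completed engulfment in the same cells, under the same stimulus and protocol that the survey will use, so you can apply the stimulated yield directly.

Divide 1,800 vesicles by 200 per coverslip to get nine coverslips. Distribute them across at least three independent cultures, and add a spare to each for damage or uneven cell density. Keep starvation, EGF dose, pulse length and imaged area as they were during setup. Then measure the vesicles, keeping track of which coverslip and culture each came from for the analysis.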